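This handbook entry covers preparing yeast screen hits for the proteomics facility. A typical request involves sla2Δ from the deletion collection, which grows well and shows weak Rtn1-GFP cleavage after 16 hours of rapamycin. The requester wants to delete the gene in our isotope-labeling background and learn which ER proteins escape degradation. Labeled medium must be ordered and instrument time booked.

1. Delay ordering. Losing Sla2 severely disrupts actin patches, so a healthy stock is probably suppressed. Expect the remake to die overnight, confounding protein abundances at any culture size.

2. Spot the stock, parent and fresh knockouts at 25 and 37 °C, because temperature sensitivity confined to remakes suggests suppression.

3. Count dead cells early and late in rapamycin, since growth alone cannot establish survival.

4. If they die, deplete Sla2 acutely and score Atg11–Atg40 colocalization at zero and three hours. Reserve overnight proteomics for the milder myo5Δ, because ER degradation is slow.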